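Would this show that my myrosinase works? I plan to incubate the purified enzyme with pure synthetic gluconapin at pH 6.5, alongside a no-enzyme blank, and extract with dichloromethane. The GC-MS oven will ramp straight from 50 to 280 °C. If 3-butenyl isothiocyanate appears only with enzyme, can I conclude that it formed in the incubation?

Best answer: You are identifying a product after heating it, and procedures sometimes manufacture the species they report. By a different mechanism, PCR can pair strands from two splice variants into hybrids that pass for additional variants on a gel.

For a GC to counterfeit your compound, a heat-sensitive precursor must be injected. In broccoli extracts that is sulforaphane, which can decompose in the column into a hump of 3-butenyl isothiocyanate, and is therefore eluted at 150 °C.

Your only substrate is gluconapin. It yields no sulforaphane, stays in the water during extraction, and gives 3-butenyl isothiocyanate as its normal hydrolysis product. Keep your ordinary ramp and credit the peak to the enzyme.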